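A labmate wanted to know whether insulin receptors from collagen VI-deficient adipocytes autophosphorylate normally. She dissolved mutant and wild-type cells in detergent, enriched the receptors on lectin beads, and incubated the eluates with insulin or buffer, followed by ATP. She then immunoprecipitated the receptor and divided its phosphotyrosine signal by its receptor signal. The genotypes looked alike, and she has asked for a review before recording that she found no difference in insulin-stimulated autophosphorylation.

Her normalization is sound. The thing to ask about a matrix knockout is whether the hormone could reach all the receptors being counted. When living cells are stimulated, only those at the plasma membrane are exposed, and a change in their share can distort a whole-cell ratio. She added insulin after solubilization, however. Receptors from inside and outside the cell had the same access to it, and dividing by surface abundance would introduce an error.

She should finish the analysis as planned. After confirming that the bands are in the linear range and that the reactions contained comparable amounts of receptor, she should subtract the buffer ratio from the insulin ratio for each preparation. She can then divide each mutant value by its same-day wild-type value and plot the independent preparations with a confidence interval, which will show how large a difference could have gone unnoticed.

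The entry can say that solubilized receptors showed no detectable difference in insulin-stimulated autophosphorylation at the dose and time used. That claim needs no additional cultures.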